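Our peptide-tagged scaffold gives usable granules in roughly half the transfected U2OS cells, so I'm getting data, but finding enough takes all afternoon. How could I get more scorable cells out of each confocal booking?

I'd stop hunting by eye and let the stage find them. Take a quick 20x tile scan, mark the granule-positive cells, then run those positions automatically at 63x, checking the objective offset first. Set selection criteria beforehand so you don't just pick the prettiest.

Half is a workable rate, so leave the construct alone. Aim for 70 to 80% confluence at imaging and, if the assay allows, fix batches and check them on a widefield before booking.

If transfected cells are themselves scarce, try a small titration of DNA and reagent. For a long project, make an inducible stable pool and sort for the expression range that gives good granules. That takes a few weeks but puts scorable cells in most fields.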